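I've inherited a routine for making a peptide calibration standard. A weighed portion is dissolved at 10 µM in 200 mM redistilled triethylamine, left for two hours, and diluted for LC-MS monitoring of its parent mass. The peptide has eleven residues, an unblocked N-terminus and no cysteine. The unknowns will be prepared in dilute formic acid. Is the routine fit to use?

Disulfide formation is the obvious fear at high pH, but there is no cysteine to form one.

What bothers me is assuming that everything weighed keeps its identity through a chemical soak. Side reactions divide one compound among several forms. Amino esters heated with base during sulfamide coupling can emerge as mixed stereoisomers, probably through reversible proton removal.

If my soak changes the peptide's mass, the standard will give too little signal, and my unknowns will read high.

Even redistilled triethylamine can carry acetaldehyde, which makes an N-terminal adduct 26.016 Da heavier. At 200 mM the loss may be small, but I have to measure it. I'll add 16 mM n-propylamine to the base and hold it for 20 minutes at room temperature before dissolving anything. Then I'll monitor both masses in treated, untreated and base-free preparations, and approve the treated version if its adduct is undetectable.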